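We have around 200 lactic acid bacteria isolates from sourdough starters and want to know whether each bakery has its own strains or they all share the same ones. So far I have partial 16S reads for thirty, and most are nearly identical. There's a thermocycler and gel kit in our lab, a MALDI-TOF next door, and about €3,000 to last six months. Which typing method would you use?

I'd use rep-PCR fingerprinting with the GTG5 primer, then sequence the genomes of a chosen few. Your similar 16S reads are expected, since that gene can't separate strains.

First run all 200 through the MALDI-TOF for species names, using formic acid extraction if scores are poor, and check that its library covers Fructilactobacillus sanfranciscensis. Then fingerprint them, with about 50 ng of DNA, 30 cycles and annealing at 40 °C, on a long, slow 1.5% gel. Keep the extraction method and polymerase constant, put one control isolate on every gel, and cluster the patterns within species in the free program GelJ. Repeat a tenth from fresh cultures to see how much identical strains vary. If the patterns are too uniform, add RAPD with the M13 primer.

Allow roughly €1,000 for all that and, depending on quotes, €1,700 for about 20 genomes. Prioritise matching fingerprints from different bakeries, because a match doesn't prove they're the same strain. A handful of SNP differences suggests a recent shared source, while thousands mean distinct strains. MLST is useful for comparison with published types, but seven genes can cost as much as a genome.

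Freeze glycerol stocks now, and ask the bakers whether they've swapped starters or share a flour supplier.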